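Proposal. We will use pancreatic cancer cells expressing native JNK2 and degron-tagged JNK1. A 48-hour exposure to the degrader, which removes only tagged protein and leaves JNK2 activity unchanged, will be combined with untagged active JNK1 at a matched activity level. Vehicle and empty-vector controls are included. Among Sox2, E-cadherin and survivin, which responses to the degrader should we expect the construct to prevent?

Review. Adding back one kinase in cells that contain two can give a deceptive partial rescue, because outputs of the second may go unrestored. That probably happens to survivin under dexamethasone, which suppresses both JNKs. It requires, though, that the treatment inhibit the second kinase. Your degrader leaves JNK2 working, so the construct replaces the very activity that is lost.

Expect it to prevent whichever changes follow from losing JNK1 activity. A protein maintained by JNK2 should have no fall to be rescued from. Proceed with the controls listed, and read the rescue in the usual way.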